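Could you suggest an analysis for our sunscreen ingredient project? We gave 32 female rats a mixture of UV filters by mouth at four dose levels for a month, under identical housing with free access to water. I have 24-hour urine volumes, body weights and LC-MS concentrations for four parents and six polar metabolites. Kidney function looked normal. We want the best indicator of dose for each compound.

Make concentration your default. Converting to daily amount sounds more rigorous, yet it can worsen the fit for most of a panel like yours. Your design probably evens out much of the dilution, while recorded volumes add collection error. The parents are the likeliest to suffer. Even your polar metabolites may pick up only a few hundredths of R², or drop, because their scatter may come mainly from absorption, metabolism and assay recovery.

That expectation rests on sparse evidence, so test it analyte by analyte.

1. See whether volume shifts with dose, since conversion would then alter the signal.
2. Compute concentration times volume, also per kilogram if you dosed by weight and weights vary.
3. For detected values, center log concentration and log volume on their dose-group means and regress the former on the latter. Conversion cuts log-scale scatter only with a slope below −0.5.
4. Fit both measures to dose in the same rats, bootstrap within groups, and switch only for a convincing R² improvement.
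5. Inspect rank correlation and overlap between adjacent doses for signs of a plateau.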